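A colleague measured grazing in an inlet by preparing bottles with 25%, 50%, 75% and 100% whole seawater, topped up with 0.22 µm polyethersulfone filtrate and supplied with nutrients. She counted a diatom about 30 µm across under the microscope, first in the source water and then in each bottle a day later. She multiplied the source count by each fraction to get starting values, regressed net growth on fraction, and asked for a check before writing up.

Her calculation is sound. Starting values need adjusting when the organisms being counted can cross the filter, as happens with coastal prokaryotes: about a tenth, mainly the smallest, end up in the diluent. Her diatom is more than a hundred times wider than the rated pores, so an intact membrane retains it. Any bacteria in the filtrate do not enter her counts. She should keep N₀ = source count × whole-water fraction, calculate ln(Nₜ/N₀)/t, and report the intercept as growth and the negative slope as grazing.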